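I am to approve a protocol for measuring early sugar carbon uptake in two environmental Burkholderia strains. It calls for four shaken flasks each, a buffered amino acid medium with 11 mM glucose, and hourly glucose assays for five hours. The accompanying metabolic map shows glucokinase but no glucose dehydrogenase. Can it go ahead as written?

I notice that one difference is being attributed wholly to one process. Anything else that widens it will inflate the estimate, especially when that process is slight. Brain alignment software gets overblamed like this when its error score includes the mistakes of the person placing the landmarks.

My extra contributor is oxidation to extracellular gluconate. This early, the cells may be living on amino acids, so I could report brisk sugar uptake where there is almost none.

I won't approve it yet. Burkholderia can accumulate gluconate without that enzyme on its map. I'll add a gluconate assay for every supernatant and the starting medium, check for 2-ketogluconate, and calculate carbon consumed as six times the fall in their sum. I'll claim uptake only once that fall exceeds the variation between flasks.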